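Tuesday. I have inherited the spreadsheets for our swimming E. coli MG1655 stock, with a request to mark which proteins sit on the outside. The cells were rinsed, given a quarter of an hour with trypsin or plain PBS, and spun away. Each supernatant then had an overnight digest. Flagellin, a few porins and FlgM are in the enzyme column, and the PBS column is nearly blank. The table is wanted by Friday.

I could copy over everything unique to the enzyme column, but FlgM stops me. It is soluble and exported. I would have expected secretion to cancel out, yet trypsin can change what gets released or recovered, leaving even a well-digested control blank. So I will label each hit as anchored, secreted or cytoplasmic first. FlgM goes under "protease-dependent recovery", with no surface claim. I cannot tell the cause from these sheets, and the precedent is thin. If anyone needs it explained, I would start by immunoblotting pellets and supernatants.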